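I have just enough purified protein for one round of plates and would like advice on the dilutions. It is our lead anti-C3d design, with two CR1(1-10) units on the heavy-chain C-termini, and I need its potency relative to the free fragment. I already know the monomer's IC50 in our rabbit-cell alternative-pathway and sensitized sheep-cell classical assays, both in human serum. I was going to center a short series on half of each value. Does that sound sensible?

Keep that center for the classical plate, where the two units roughly add. For the alternative plate, center near one-ninth of the monomer's molar IC50. Expect a 6- to 12-fold advantage there, probably from bivalent binding to clustered C3b, so your short series could miss the midpoint. That estimate comes from one protein family, so extend the dilutions to capture both plateaus. Run the monomer on each plate at the same serum dilution. Report IC50(monomer) / IC50(fusion) separately for each pathway, using moles of intact protein.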